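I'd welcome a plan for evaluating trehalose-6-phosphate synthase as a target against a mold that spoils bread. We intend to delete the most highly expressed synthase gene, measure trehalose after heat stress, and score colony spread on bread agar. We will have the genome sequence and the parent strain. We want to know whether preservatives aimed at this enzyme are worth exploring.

The copy that makes most of a product need not be the one whose loss changes a behavior. In passaged Acinetobacter baumannii AB5075, one PPK1 mutant loses starvation polyphosphate, while the other loses biofilm and motility. Even there, results vary by lab, so check for this in your mold.

Find every synthase paralog by protein similarity. Measure trehalose and spread in a mutant of each beside a matched parent, including mutants with normal trehalose. If one spreads less, keep the family and try complementation before naming the target. Reject the family only if spread survives deleting every copy.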